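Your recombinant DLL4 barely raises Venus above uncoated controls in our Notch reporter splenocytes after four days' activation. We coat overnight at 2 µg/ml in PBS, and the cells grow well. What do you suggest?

I'd first read Venus earlier, at about 24 and 48 hours, alongside a higher coating concentration. By day 4, activated lymphocytes have divided repeatedly and often cluster away from the coated surface, so an early response may have faded. Even stable H2B-Venus is halved at each division.

The next possibility is too little accessible ligand, since 2 µg/ml is toward the low end. Try 2, 5 and 10 µg/ml overnight at 4°C on high-binding or non-tissue-culture-treated plastic, using a fresh aliquot in carrier-free PBS, and don't let the wells dry. If the DLL4 is Fc-tagged, capturing it with anti-Fc can improve its orientation. Co-coated anti-CD3 competes for the surface, so keep it constant and balance total protein with a control such as IgG. A one-minute spin at 100 × g brings the cells into contact promptly.

Your uncoated controls may also already be signaling, because activation can engage Notch and splenocytes supply their own ligands. Purifying the T cells, if those are your target, should reduce that background.

One plate can separate these causes. Label with CellTrace Violet and run the titration and uncoated wells with either 10 µM DAPT or vehicle from the start. Read on days 1, 2 and 4, gating on your live subset and comparing within divisions. Include activated reporter-negative cells, since blasts are more autofluorescent. An early difference that fades points to timing and dilution, improvement with dose points to coating, and a DAPT-sensitive signal in uncoated wells shows background Notch activity. If you're activating B cells, for example with LPS, match for CD138 too, since developing plasmablasts tend to be dimmer for H2B-Venus even at equal division number and might mask a response.

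If Venus stays flat, measure Hes1 and Dtx1 by qPCR at 6 to 24 hours. Induction means the ligand works and the reporter is the limitation. If neither rises, compare OP9-DLL4 with parental OP9 cells as a positive control. A response there implicates the protein or its immobilization, so send us the lot number, plate type and results for us to investigate.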